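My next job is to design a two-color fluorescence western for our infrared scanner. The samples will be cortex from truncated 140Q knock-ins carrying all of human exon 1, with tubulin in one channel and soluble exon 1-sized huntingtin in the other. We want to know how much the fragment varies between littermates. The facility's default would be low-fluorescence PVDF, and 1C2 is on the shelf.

A scanner can only report antibody that has bound. On blots of these brains, 1C2 can overlook the fragment and PVDF can lose it, so a good tubulin signal would guarantee nothing. I need mEM48, nitrocellulose and mice about three months old.

Not every lab gets the same result, and migration depends on the gel, so my first scan will include wild-type and repeat-matched exon 1 lanes. I'll quantify only the band that runs level with the exon 1 control and has no wild-type counterpart.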